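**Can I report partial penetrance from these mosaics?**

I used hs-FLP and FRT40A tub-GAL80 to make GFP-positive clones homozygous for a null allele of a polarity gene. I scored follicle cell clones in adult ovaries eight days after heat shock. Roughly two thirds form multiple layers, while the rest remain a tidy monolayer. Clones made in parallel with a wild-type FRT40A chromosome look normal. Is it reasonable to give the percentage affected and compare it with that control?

**Accepted answer**

Yes, that is the right analysis. Score coded images, compare egg chambers of similar stages, and keep all the normal-looking clones in the denominator. Give the numbers of clones and females, and calculate a confidence interval by resampling females, since clones from one animal are related observations.

There is a setting where I would hesitate over the same result. Neuroblasts in the larval central brain can shut down an intact tub-GAL80 and pass that state to their daughters. The lineage turns green while remaining heterozygous, which imitates partial penetrance. Anyone working there needs a GAL4-independent genotype check and a count of clones in uninduced siblings.

Your clones are in the ovary, however, and this background has not been detected in gonads. You can read GFP in the usual way, with no reason to adjust your percentage for silencing.

State the clone age alongside the penetrance. The unaffected patches could reflect ordinary influences such as clone size, position, or leftover protein, although the percentage alone will not distinguish among these.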